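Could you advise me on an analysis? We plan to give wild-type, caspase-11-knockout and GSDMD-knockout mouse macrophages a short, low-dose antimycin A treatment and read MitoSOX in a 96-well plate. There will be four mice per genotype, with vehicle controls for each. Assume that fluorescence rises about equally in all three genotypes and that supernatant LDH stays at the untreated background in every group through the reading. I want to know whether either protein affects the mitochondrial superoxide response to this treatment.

Compare the whole-well readings directly. Subtract blanks, average technical replicates for each mouse, express the signals relative to vehicle controls, and run a genotype-by-treatment ANOVA with Holm-adjusted comparisons.

Similar fluorescence can mislead when one genotype ruptures more than another, as in some infections that trigger pyroptosis, and that is when glycine-protected wells are useful. Your LDH stays at background throughout, so lysis is negligible and you can skip glycine. Given the readings you describe, report that neither knockout detectably changes the MitoSOX response to this antimycin A treatment.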